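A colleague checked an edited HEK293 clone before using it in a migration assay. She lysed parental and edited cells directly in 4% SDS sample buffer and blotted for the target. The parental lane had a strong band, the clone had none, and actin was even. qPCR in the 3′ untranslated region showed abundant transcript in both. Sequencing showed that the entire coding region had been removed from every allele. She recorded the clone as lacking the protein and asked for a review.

A hasty review would send this clone back for new lysates on seeing abundant mRNA beside an empty lane, and would delay a sound experiment.

That pattern deserves attention when the transcript can encode the protein. Direct lysis in 4% SDS does not guarantee full recovery, so a weak expresser can look negative even with matched actin. In that case, one lyses equal pellets with and without 300 mM NaCl and compares them on one blot before studying synthesis or degradation. The comparison is needed because evidence for the benefit of salt covers only one protein.

Here, however, no allele retains the coding region. The qPCR primers detect an untranslated stretch that survives the deletion, and that RNA cannot produce the target. There is no hidden protein for a different buffer to recover. The parental band also shows that the antibody and transfer worked.

Her interpretation stands. She should keep the standard buffer, file the blot with the sequencing results, and start the migration assay.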